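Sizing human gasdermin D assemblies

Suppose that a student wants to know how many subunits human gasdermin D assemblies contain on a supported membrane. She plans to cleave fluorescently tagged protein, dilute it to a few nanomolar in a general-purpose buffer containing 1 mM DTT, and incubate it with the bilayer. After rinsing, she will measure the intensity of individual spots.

Protecting cysteines may cost her signal. For cleaved mouse gasdermin D at 2 nM, 1 mM DTT, TCEP or 2-mercaptoethanol decreases spot density on washed PI(4,5)P2 bilayers. Findings vary among laboratories, and the human case is unsettled.

She should begin with reductant-free dilution and incubation, then check by treating half a cleaved batch with 1 mM DTT for 30 minutes at unchanged pH. Counting spots per area comes before sizing them. DTT stays out unless the treated half at least equals the other in density and brightness, well above an uncleaved control.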